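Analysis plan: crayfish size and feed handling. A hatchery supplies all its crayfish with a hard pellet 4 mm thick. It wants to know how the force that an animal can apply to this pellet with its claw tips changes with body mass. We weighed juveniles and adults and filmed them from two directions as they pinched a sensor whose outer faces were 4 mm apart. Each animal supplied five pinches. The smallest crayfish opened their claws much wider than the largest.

We will regress log pinch force on log body mass after routine geometric standardisation, with no adjustment for opening angle.

Such an adjustment is needed when readings at an imposed gape stand in for each animal's peak over all gapes. The most favourable angle can vary with size, so it must then be estimated by size class, since a common curve could move the exponent in the wrong direction. Here the target is force on a 4 mm pellet, and the sensor has that same thickness. Each crayfish was tested at the opening it must use on the feed. Any disadvantage at that opening belongs in the answer.

The analysis will proceed as follows.

1. We will locate the hinge axis and contact point in the paired recordings, and exclude pinches in which the claw slipped.

2. We will divide each reading by the cosine of the angle between the pinch direction and the sensing axis, and allow for any variation in the sensor's own leverage.

3. We will express force at the tip by multiplying by the ratio of contact out-lever to tip out-lever, both measured perpendicular to the hinge axis. Only contacts close to the tip will be kept, so that the opening matches the grip of interest.

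4. We will take each animal's strongest valid pinch and fit log F = a + b log M, where F is force and M is mass.

5. We will inspect residuals for curvature and unequal spread, then report b with its confidence interval and give prediction intervals across the sampled masses.

The result will be labelled as tip force at a 4 mm gape. If the hatchery changes pellet thickness, we will repeat the measurements with a matching sensor.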